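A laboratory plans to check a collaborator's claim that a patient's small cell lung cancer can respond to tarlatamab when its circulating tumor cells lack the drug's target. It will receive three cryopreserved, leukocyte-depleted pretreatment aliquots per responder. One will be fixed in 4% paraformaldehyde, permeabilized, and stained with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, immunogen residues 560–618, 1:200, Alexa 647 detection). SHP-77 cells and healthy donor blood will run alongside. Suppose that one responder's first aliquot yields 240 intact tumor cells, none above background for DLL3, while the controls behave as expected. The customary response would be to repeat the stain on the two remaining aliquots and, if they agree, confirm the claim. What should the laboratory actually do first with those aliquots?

Sampling is an unlikely explanation for the negative result, since zero among 240 cells puts the positive fraction below roughly 1.3% at 95% confidence. A failed reagent is unlikely because SHP-77 stained, and the drug cannot be masking its target in pretreatment samples. Freezing could reduce the signal, although intact, identifiable tumor cells argue against gross damage.

What the antibody recognizes matters more. Human DLL3 is 618 residues long and crosses the membrane near residue 500, so residues 560 to 618 lie in the cytoplasmic tail. Permeabilization makes that region accessible, but tarlatamab binds the extracellular portion. The stain therefore reports on a different part of the protein from the one the drug needs. A splice variant or truncation that altered the tail while preserving the membrane anchor could leave cells unstained yet targetable. SHP-77 cells expressing the full-length protein would not reveal this, and two repeats would reproduce the same blind spot while consuming all the material. Nothing shows that this patient has such a variant, but the claim depends on absence of the surface target, which has not yet been measured.

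The laboratory should therefore thaw one aliquot and stain it before fixation or permeabilization with a validated antibody to the DLL3 extracellular domain, ideally one that competes with tarlatamab, then identify the tumor cells as before. Because T cell engagers can act at low antigen density, a similarly frozen line with low DLL3 expression should join the existing controls. The last aliquot should stay frozen until that result is known.

Surface staining would undercut the claim for this patient. A second negative would support a response despite no detectable DLL3 on circulating cells, without establishing that the tumor deposits lack it. Which result will appear is uncertain, but confidence is high that the extracellular stain should come first.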